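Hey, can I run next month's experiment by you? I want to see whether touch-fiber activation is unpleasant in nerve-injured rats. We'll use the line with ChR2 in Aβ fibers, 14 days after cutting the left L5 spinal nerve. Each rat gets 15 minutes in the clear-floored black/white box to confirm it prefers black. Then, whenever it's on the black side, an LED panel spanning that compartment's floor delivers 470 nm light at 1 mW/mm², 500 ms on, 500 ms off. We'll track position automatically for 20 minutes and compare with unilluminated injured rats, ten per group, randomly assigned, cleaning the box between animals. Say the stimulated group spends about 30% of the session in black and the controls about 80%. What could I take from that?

Let's start with what the tracker measures, which is where the rat chooses to be. Rats prefer black largely because it is dark, and we're turning its floor into a flashing lamp. Our 1 mW/mm² equals 1,000 W/m², roughly tens of thousands of lux at a wavelength rats see well. That is easily enough to make the white side the more comfortable one.

Now suppose Aβ activation isn't unpleasant at all. We'd still expect illuminated rats to leave and unilluminated rats to stay, so 30% versus 80% could arise entirely through their eyes. Floor warming could add to this, though glare is the larger problem.

We could therefore conclude only that the illuminated compartment is aversive, without attributing that to touch fibers or nerve injury. We need injured ChR2-negative littermates under identical light, plus sham-operated ChR2-positive rats to test injury dependence. Because glare could drive every group out, we should also aim shielded light at the left hindpaw on the black side and deliver matched light off the paw on the white side, checking for warming. Extra avoidance specifically in injured ChR2-positive rats would then support your idea.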